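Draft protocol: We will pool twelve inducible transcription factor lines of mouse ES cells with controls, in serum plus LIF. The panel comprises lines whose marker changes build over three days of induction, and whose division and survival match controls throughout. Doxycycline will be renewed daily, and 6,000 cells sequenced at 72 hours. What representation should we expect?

Comments: A single late harvest of a mixed culture can miss an early response, provided that something erases it during the wait. With potent factors in this medium, something does. They reshape the transcriptome within 12–24 hours, and their cells then dwindle through slower division and death, which is why such screens are harvested first at about 24 hours.

That loss requires a growth or survival disadvantage, and your lines have neither. Expect each to keep roughly its starting share, with its response well developed by day 3. Proceed as drafted.

1. Mix the lines and controls in equal numbers.
2. Induce, and harvest once at 72 hours.
3. Compare each line's expression with controls, expecting about 460 cells per group before quality filtering.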